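A process driven beyond its optimum yields less, even while intermediate signs improve. Blood vessels grown on chips, for example, become tumour-like in medium previously used by tumour cells. Raising its share above about one-third strengthens tumour markers but makes flow through the vessels unreliable, probably through overstimulation. The dose must be judged by final function.

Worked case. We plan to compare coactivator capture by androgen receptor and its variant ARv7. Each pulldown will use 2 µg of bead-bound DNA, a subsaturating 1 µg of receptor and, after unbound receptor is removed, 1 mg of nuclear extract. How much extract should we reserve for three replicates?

The obvious answer, 6 mg plus controls, assumes that an untried dose is productive. Receptor corresponds to the tumour medium, DNA occupancy to the markers, and coactivator capture to flow. For uncertain reasons, extra ARv7 can lower capture, even with DNA to spare and free receptor removed. Replicates would then consistently understate its ability.

Budget first for titration, since isoforms that bind DNA alike may need several-fold different inputs. Seven twofold steps from 0.06 to 4 µg and a no-factor control, taken through the whole assay for each isoform, require 16 mg. Select each isoform's lowest input that nearly maximizes recovery of a known coactivator. Three independent comparisons at those inputs, each with a no-factor control, bring the total to 25 mg.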